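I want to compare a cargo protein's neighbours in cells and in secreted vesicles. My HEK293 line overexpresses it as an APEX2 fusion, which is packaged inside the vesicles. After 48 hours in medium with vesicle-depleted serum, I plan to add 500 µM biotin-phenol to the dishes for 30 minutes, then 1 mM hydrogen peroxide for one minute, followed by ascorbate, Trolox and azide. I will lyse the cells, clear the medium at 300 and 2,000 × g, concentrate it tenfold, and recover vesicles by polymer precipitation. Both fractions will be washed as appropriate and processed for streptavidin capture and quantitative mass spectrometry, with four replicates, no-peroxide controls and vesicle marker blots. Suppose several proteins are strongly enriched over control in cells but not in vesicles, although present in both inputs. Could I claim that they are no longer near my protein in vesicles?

Your cellular enrichment shows that the fusion is active in cells and that these proteins can be labelled and identified. Finding them in both inputs also makes simple absence from the vesicle preparation unlikely, although polymer precipitation brings down plenty of material that is not inside your cargo's vesicles. Four replicates help with random dropout, and the no-peroxide controls account for endogenous biotin and sticking to beads.

What tells you that labelling happened inside the vesicles? Nearly all of them were released before the one-minute reaction, so they cannot have inherited labelled proteins from the cells. Each needs its own active, heme-loaded APEX2, along with biotin-phenol and peroxide. Some will have spent many hours in warm medium, and marker blots say nothing about the enzyme's condition.

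That medium also takes part in the chemistry. Albumin can bind biotin-phenol, while serum catalase and any pyruvate consume peroxide. The cells labelled through the same medium, so the reagents cannot have been wholly lost, but that does not establish an adequate yield from a tiny amount of vesicular enzyme. Then you concentrate the medium and precipitate it, potentially carrying albumin and its bound biotin-phenol into the capture. Thorough washing should reduce that, but you started with a vast excess over streptavidin capacity, and any residue competes with a scarce labelled product.

Weak labelling or weak capture would give exactly your proposed result. True neighbours would remain in the vesicle input, yet show no enrichment over control, and all four replicates would agree. You would read a difference in detection as a rearrangement during secretion. I cannot say that this will happen, but I am confident that your listed controls would not expose it.

So I would not make the claim from this design. Isolate and wash the vesicles first, label them in a defined buffer, and remove free probe before capture. Interpret a missing neighbour only once peroxide-dependent enrichment of the fusion and other luminal proteins shows that you had the sensitivity to find it.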